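Clumps of Vibrio fischeri spoil density readings, so researchers delete a gene for the sticky matrix. In that strain, a regulator can seem to repress a promoter that it hardly affects in intact cells, possibly because blocked matrix production causes stress or feedback.

An inbred fly stock, chosen as the perfect genetic match for a mutant, can lose many embryos at the very start of development. Its hatch rate then resembles the mutant's, concealing a real and different defect.

In both cases, a background picked for one virtue shapes the result in another way.

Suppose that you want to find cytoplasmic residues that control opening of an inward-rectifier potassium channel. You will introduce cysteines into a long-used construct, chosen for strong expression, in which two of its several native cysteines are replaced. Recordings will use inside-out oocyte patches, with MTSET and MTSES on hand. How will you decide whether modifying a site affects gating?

This construct was also selected for something other than the readout, so it may bring a response that you would assign to your mutation.

| Part | Bacteria | Flies | Channel |
|---|---|---|---|
| Background | Matrix mutant | Inbred parent | Long-used construct |
| Chosen for | Even suspensions | Genetic match | Expression |
| Contribution | Altered regulation | Early arrest | Possible reagent response |
| Error | False repression | Hidden defect | False or masked hits |

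The analogy cannot give a direction or size. There is, however, a precedent in the chloride channel CFTR, although labs' findings conflict. Its C832A background can be strongly and irreversibly inhibited by 50 µM MTSES, and stimulated two- to threefold by MTSET, probably through leftover cysteines. There, even a tripling that survives washout says nothing about an engineered site.

For your channel this remains a suspicion, so begin with the parent. Record a stable baseline, apply 50 µM reagent to a plateau, and wash, using separate patches for each reagent. If one strongly inhibits, abandon it or validate another background. Then treat mutants identically, and accept only changes significantly different from the parent's.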